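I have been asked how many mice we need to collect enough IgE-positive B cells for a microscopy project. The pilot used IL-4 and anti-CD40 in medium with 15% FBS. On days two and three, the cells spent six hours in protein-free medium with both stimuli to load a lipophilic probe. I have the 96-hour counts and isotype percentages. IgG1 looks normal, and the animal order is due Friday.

I could divide our target by the pilot's yield per mouse, but that would probably order too many animals. Probe loading removed the glucocorticoids in FBS, and two gaps that short are enough to depress IgE switching. IgG1 hardly responds, so it gives me no reassurance.

I should repair the yield first. Corticosterone at about 100 ng/mL during both loading periods should replace the missing activity without adding protein that could capture the probe.

I will divide each spleen's B cells among uninterrupted serum, the pilot procedure, and that procedure with several corticosterone doses, keeping washes and solvent equal. At 96 hours, I will strip bound IgE with 0.1% trypsin for one minute, quench with cold serum, fix and stain intracellularly.

Recovery is (supplemented − unsupplemented)/(continuous serum − unsupplemented), using IgE percentages. I want a value near one, since extra steroid can push switching beyond baseline. Then I can divide the target by the IgE-positive cells recovered per mouse at that dose, allowing for handling losses. The order should wait for that number.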